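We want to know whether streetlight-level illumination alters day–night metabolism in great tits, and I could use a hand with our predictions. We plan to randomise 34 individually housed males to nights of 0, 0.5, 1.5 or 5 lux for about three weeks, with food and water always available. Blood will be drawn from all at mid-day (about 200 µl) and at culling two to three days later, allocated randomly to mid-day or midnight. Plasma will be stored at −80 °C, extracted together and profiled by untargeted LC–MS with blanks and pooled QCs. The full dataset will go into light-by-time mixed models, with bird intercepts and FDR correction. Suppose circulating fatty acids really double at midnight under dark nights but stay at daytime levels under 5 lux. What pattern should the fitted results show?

The interaction term tests whether the midnight-to-midday difference depends on light, while bird intercepts absorb stable individual differences. All midnight samples come from culling, so handling or sampling day could shift them, but a shift shared across light groups cancels from the interaction, and birds sampled twice at midday provide a check on it.

Expect similar midday values across groups, with a fitted midnight-to-midday ratio near two at 0 lux and near one at 5 lux. That gives an interaction of about −1 on a log2 scale for 5 lux versus darkness. With only about four midnight birds per treatment, some fatty acids may show this pattern without passing FDR correction.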